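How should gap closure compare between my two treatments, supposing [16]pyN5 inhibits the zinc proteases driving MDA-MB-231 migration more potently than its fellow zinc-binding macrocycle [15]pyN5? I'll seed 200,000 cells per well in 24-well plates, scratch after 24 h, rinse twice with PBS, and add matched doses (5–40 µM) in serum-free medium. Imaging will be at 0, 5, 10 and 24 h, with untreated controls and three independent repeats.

A gap can stay open because cells are dying, and serum-free medium offers little metal buffering against a chelator. To distort your comparison, though, toxicity would have to be substantial within 24 hours, even at the low doses. These polyamine macrocycles should be largely protonated and hydrophilic at neutral pH, so they should reach extracellular zinc much more readily than intracellular stores. Widespread killing at 5 µM therefore seems unlikely. A live/dead stain of the scratched wells at 24 hours would check the upper doses.

Differences in proliferation should contribute little, since serum withdrawal slows division and your 5 and 10 hour images fall well within one doubling time. Saturation could narrow the comparison if both compounds fully inhibit the proteases, but it would erase the difference only if that already happened at 5 µM.

Given your premise, expect the fastest closure in untreated wells, slower closure with [15]pyN5 and the slowest with [16]pyN5 at matched, subsaturating doses. The difference should be small at 5 hours and clearest at 10–24 hours, provided the gaps remain measurable. The treatments may converge towards 40 µM, with some residual closure because movement on plastic does not wholly depend on proteolysis.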